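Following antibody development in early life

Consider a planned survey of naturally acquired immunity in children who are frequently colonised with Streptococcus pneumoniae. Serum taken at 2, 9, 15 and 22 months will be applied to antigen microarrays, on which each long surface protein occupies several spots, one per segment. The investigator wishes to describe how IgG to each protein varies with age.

The customary score is the protein's brightest segment, which conceals changes elsewhere whenever that segment stays high throughout. Most pneumococcal antigens escape this problem because their segments move together. In ZmpB, however, steady N-terminal binding masks a maturing response to the other regions. Averaging dilutes change and leaves even this protein's mean nearly flat.

The score should therefore be chosen after plotting each segment's normalised log signal against age. Parallel curves permit either summary. When the uppermost curve is level and others change, present the dominant region and the remaining segments separately.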